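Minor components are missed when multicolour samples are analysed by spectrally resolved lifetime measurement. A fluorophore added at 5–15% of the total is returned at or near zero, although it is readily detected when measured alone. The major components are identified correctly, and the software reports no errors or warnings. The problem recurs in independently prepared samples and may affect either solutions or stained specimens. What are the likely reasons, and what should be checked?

The likeliest reason is that the references don't quite match the fluorophores in the mixture. A small spectral, lifetime or timing error in a major component can swamp a minor one, which a non-negative fit then sets to zero without warning. Record references and an unstained blank in the same matrix and session, and look for structured residuals.

Next, 5 to 15% by concentration may be only 1% of the photons if the dye is dim or poorly excited. Calculate its expected share from the single-dye measurements. If that is small, or its signature resembles the others, collect more photons, excite nearer its peak or change labels.

The analysis may also suppress small values. Turn off thresholds and sparsity penalties, fix the lifetimes to reference values, and include low fractions in any training set. A network trained on summed references can also mistake small spectral mismatches for composition. If spectra are similar but lifetimes distinct, try dropping dim channels and scaling each channel's decay to its own peak, after summing, so it relies on lifetimes. The benefit varies, so check on real mixtures of known composition.

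Finally, energy transfer can quench the dye, mainly in densely stained specimens. Reduce the labelling density, or dilute solutions to below 0.1 absorbance to exclude inner filter effects.

To separate these quickly, add a measured decay of the minor dye, at its expected counts, to data from a sample lacking it. If the software misses that, the problem is references, photons or analysis. If it finds that but misses a real spike, suspect quenching, dye loss or a spectral shift in the mixture. Failing a fix, use a spike series to set a detection limit and report zeros as below it.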